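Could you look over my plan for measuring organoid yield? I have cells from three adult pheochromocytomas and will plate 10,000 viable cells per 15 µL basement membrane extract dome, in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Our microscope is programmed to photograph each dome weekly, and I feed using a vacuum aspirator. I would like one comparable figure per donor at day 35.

Reprogram the microscope to cover the entire well. In these cultures, cells can migrate out and form organoids beyond the dome from about day 14, so your photographs could make a productive donor look barren. Cells remaining inside form a web that contracts, at around four weeks, into a dense cluster resembling a giant organoid.

At plating and weekly, take a 4× tile scan from wall to wall, including the floor and the dome's depth. Record the original dome outline and inspect new structures at 10× or 20×.

Put the aspirator aside. Look for loose organoids, pipette medium gently from a clear spot, and examine it before discarding it.

Tally outside organoids, inside organoid-like structures and dense clusters separately. Use one size threshold throughout, and exclude aggregates present at plating. For each location, divide the day 35 organoid count by 10,000, leaving dense clusters out. Keep slow cultures, since first passage can take five to nine weeks.

Evidence for this pattern is limited, so let your scans establish where each donor's organoids grow.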